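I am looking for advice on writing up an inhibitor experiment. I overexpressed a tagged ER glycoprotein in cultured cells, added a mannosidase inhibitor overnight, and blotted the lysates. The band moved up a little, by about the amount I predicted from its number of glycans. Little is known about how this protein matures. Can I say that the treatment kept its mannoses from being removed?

For now, say only that it migrated more slowly. An uncut signal sequence adds a few kilodaltons too, so matching your prediction identifies nothing. With EDEM1, a shift from prolonged kifunensine can survive N-glycan removal, possibly because its already slow signal cleavage is delayed. Whether other proteins behave this way is uncertain.

To check yours, digest denatured control and treated lysates to completion with PNGase F, and run them side by side with undigested portions on the same gel. A vanished gap supports your interpretation. A surviving gap means that something beyond mannose contributes.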